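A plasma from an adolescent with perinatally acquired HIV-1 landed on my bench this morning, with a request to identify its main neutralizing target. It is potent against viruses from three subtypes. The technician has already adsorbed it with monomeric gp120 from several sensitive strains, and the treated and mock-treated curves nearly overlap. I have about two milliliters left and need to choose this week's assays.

Those curves tempt me to skip the V3-glycan site, but that shortcut could overlook as many as one in two broad N332 responses. I must reserve plasma for a direct test.

I will titrate it on at least four diverse pseudoviruses, each as wild type and with one or two supersite glycans removed, because neighboring glycans can compensate. Falling titers across those backgrounds would indicate N332 dependence even though adsorption did almost nothing.

The evidence for that miss rate is limited and conflicting, so I will track both readouts across our own patients.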